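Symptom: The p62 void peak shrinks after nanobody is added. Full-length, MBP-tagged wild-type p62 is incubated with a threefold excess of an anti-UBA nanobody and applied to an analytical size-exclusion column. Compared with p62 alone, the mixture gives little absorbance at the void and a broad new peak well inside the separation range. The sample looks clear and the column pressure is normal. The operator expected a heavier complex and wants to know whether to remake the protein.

Likely cause: The nanobody may have disassembled the p62 oligomers. Although p62 polymerizes through its N-terminal PB1 domain, a binder at the C-terminal UBA domain can disrupt assembly. Losing neighboring subunits matters much more than gaining about 13 kDa, so the bound protein elutes later. Fresh protein would behave in the same way.

Checks:

1. Run wild-type p62 and the oligomerization-defective K7A/D69A mutant separately, with the same tag and buffer. A new peak at or slightly ahead of the mutant fits disassembly. Avoid assigning a mass from globular standards, which mislead for disordered proteins.
2. Repeat with fixed p62 and rising nanobody, up to an excess over subunits with free binder well above the dissociation constant. Include a nanobody-only run. Look for a dose-dependent transfer out of the void.
3. Collect without gaps from the void through the free-nanobody peak, and run gels. Full-length p62 recovered in the new peak with nanobody supports disassembly. Fragments or free MBP point to proteolysis, and p62 that never reappears suggests precipitation.
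4. Count large particles by negative-stain electron microscopy at matched p62 concentrations. Disassembly should reduce their number.
5. Count p62 puncta in cells with and without the nanobody, each with and without bafilomycin A1. A reduction that persists under lysosomal blockade argues against faster clearance, although competition with ubiquitin could also explain it.

Action: If the checks agree, keep the preparation and pool the later peak as the complex. Describe it as disassembled, since co-elution with the mutant does not establish a monomer. A degrader using this binder may work only on densely clustered targets, such as mitochondria. For soluble cargo, look for a binder that preserves oligomers.

Limits: This effect is documented for a single nanobody, and its mechanism is unknown. Other UBA binders may leave assembly intact, so check each one.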